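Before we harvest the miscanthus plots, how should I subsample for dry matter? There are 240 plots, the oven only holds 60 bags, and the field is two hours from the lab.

Take one subsample from every plot, weigh it fresh in the field, and dry the bags in four batches of 60. Once the fresh weight is recorded, water lost on the journey doesn't matter, and you only need to prevent rotting and loss of material.

Sample at the moment you weigh each plot, since moisture changes through the day. With a forage harvester, mix five or six grabs of chopped material and keep about 300 to 500 g. If cutting by hand, take about ten whole stems from across the plot, avoiding borders, at harvest height. Chop them with their leaves into 2 to 5 cm pieces and mix before subsampling, because tops and bases differ in moisture. Harvest block by block, after dew or rain has dried off.

Use pre-labelled, pre-weighed paper or cloth bags and a balance reading to 1 g or better, set inside a box out of the wind. If field weighing is impossible, seal samples in pre-weighed plastic bags, keep them cool and weigh them unopened that evening.

Load the first 60 straight away and freeze the rest, keeping oven batches aligned with field blocks. A cold room at 4 °C will do for a few days, particularly for dry, late-winter material, but green autumn samples spoil quickly. Without cold storage, spread the bags on racks with fans and finish them in the oven.

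Dry at 105 °C to constant weight, usually 24 to 48 hours, or at about 60 °C for longer if you also want fibre analysis. Reweigh a few bags from the middle of the oven several hours apart to confirm they are done. Take bags out a few at a time for weighing, as they regain moisture quickly, and use oven-dried empty bags for the dry tare. Before harvest, check that 60 filled bags really fit with room for air to circulate, because chopped miscanthus is bulky.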